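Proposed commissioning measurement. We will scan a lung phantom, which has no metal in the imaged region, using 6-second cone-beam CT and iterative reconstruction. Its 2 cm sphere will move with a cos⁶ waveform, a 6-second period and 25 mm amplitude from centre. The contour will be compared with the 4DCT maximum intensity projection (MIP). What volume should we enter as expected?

Comments. Metal streaks often spoil threshold contours, but you have nothing in the field to produce them.

More important is a subject that pauses in one place and rushes through the others. Whatever is glimpsed from only a few angles reconstructs too weakly to outline. Here that means nearly everything outside exhale, so subtracting a small inhale tail from the swept volume would badly overpredict the result.

For this target, the fast contour equals the MIP up to 10 mm amplitude and then drops abruptly. From 15 mm it remains around 1.2 times the static volume, at most 40% of the MIP, whichever reconstruction algorithm you choose.

1. Record 4.2 cc as the static volume and 19.9 cc as the swept volume.
2. Enter about 5 cc as expected, a little under 30% of the MIP.
3. Contour at −600 HU, clearing artifacts in a fixed lung window.
4. Label that contour as collapsed, and take the true envelope from the MIP.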